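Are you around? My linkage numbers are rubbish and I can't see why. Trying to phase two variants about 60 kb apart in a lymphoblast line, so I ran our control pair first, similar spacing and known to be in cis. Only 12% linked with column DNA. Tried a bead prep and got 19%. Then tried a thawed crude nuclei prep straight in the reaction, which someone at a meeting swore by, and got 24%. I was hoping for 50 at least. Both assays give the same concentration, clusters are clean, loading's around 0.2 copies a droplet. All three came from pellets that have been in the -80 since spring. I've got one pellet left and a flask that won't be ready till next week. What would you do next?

I'd save the last pellet and wait for the flask. My best bet is that the DNA is already broken in those pellets or breaks as they thaw. Gentler preps helped, but even the nuclei only reached 24%, and the frozen material is common to all three.

Next week, harvest cells above 90% viability and extract them unfrozen with a high molecular weight method. Let the DNA dissolve overnight, keep it at 4 °C, and don't vortex it. Process the old pellet alongside, and run fresh nuclei too if you have spare cells. If only the fresh material links well, you have your answer.

If everything stays low, suspect shearing during setup. Add the DNA last to premixed reagents, mix slowly with wide-bore tips, and leave out any restriction enzyme or heating before partitioning. Check too that your percentage comes from Poisson-corrected linked concentration, since the raw share of positive droplets that are double positive is a different number. If you can, include pairs about 10 and 30 kb apart, as a steady decline with distance confirms breakage.

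You may not need 50%, though. At your loading, 20% linkage is well above chance, so try your variants now on leftover bead DNA. Run both allele combinations in three or four wells each, with a digested negative control. Clear linkage in just one gives you the phase.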